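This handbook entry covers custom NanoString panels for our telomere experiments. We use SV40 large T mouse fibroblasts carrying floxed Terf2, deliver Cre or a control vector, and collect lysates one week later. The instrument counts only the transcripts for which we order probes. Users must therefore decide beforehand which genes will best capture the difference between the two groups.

1. Include p53 targets, at least Cdkn1a, Mdm2 and Gdf15, and expect them to rise. Large T only inhibits p53, and prolonged uncapping can still induce these genes and halt growth. Omitting them could discard one of your largest signals.
2. Compare their normalized counts with those of undeleted controls. Evidence on magnitude is limited, so measure it in your line.
3. Read the targets together before describing any sample as lacking p53 activity. Cdkn1a can rise by other routes, so agreement across targets gives the better indication.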